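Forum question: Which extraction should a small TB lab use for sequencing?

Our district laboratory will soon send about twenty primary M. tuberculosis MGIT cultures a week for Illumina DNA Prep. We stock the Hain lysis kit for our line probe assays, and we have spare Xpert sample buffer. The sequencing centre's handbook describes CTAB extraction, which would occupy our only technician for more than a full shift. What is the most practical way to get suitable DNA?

Best answer: Pilot your Hain kit, GenoLyse. Lyse washed, DNase-treated, heat-inactivated cells for ten minutes at 95°C, precipitate the cleared supernatant with sodium acetate and ethanol, and clean with an equal volume of AMPure XP beads. Although alkali denatures DNA and tagmentation needs double strands, the results can match CTAB.

Skip the Xpert buffer, whose extracts can fail despite high yields. A roughly 600 bp mycobacterial PCR flags that failure. Supporting evidence is thin, so confirm library quality, mapping and depth on your own cultures, including weak ones.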